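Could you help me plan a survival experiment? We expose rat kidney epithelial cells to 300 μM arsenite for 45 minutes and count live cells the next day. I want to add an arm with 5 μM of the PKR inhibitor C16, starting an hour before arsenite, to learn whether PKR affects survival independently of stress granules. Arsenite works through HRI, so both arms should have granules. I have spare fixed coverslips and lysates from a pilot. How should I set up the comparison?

The usual approach is to infer from the pathway that both arms contain granules, but the stressor's kinase does not predict what an inhibitor will do. Your C16 schedule can nearly eliminate granules while eIF2α phosphorylation stays high. Any survival difference could then reflect PKR inhibition, granule loss or another drug effect.

Start with your coverslips. Like actinomycin D, C16 sends nuclear HuR and TIA-1 into the cytoplasm, where they may keep released mRNA soluble. Stain HuR in vehicle and C16 samples, with and without arsenite, and divide each cell's mean nuclear intensity by its mean cytoplasmic intensity. A value below vehicle indicates relocation, which accompanies suppression but is not its proven cause. Score granules with endogenous YB-1, and blot the lysates for phosphorylated eIF2α.

If HuR has moved and granules are missing, redesign that arm. Deplete PKR genetically, or look for a dose and pretreatment time that inhibit PKR while leaving HuR nuclear. Lower doses need checking too. Compare survival once you have confirmed similar granule formation in both arms.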